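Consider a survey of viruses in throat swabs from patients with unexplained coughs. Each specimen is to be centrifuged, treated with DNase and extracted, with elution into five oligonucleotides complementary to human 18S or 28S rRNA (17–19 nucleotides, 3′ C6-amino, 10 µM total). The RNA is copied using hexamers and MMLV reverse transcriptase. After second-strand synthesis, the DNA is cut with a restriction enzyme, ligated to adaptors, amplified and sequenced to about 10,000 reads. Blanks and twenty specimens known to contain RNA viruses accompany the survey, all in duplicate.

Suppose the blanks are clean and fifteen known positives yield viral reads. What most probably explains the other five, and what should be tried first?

Viral RNA must compete for reads with host ribosomal RNA, much of which survives centrifugation and DNase. Five blockers suppress copying near their binding sites but leave other regions available. As a rough estimate, 10,000 copies of a 10 kb genome weigh 0.05 pg. Against 1 ng of amplifiable background, that gives about half a read per 10,000, whereas a million copies give about fifty. Swab loads readily span this range.

The blockers might also bind viral RNA, but the chance of any matching a 30 kb genome perfectly is roughly one in 100,000. Partial matches are commoner, but weaker, and would affect only local stretches. Losing a whole virus would require blocking nearly all its usable fragments.

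A shortage of restriction sites is also unlikely. Assuming a four-base cutter, sites occur every few hundred bases, giving dozens of fragments from a reasonably intact genome.

The five misses most probably contain too little virus relative to background for this read depth. First compare viral loads by RT-qPCR and ribosomal read fractions across the twenty positives, then sequence the missed libraries roughly tenfold deeper. Keep the blockers, and investigate digestion or primer interference only if a high-load specimen remains negative.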